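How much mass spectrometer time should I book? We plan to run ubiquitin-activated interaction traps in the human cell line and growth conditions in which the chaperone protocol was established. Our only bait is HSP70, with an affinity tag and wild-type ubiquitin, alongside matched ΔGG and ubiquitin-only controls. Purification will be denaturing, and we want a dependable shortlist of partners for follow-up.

Before counting runs, I checked whether your tag could cost you the signal. A label that cells also use to order destruction can remove the captured material, and extra replicates won't restore it. HSC70 with wild-type ubiquitin gives next to no hits, probably because of degradation through lysine 48 chains, and must be rebuilt with K48R.

That failure takes a susceptible bait, though. Under your conditions HSP70 performs about equally with either ubiquitin, and you aren't comparing it with another bait. Your existing construct will serve.

Book about twelve active and twelve ΔGG samples per experiment. Three independent experiments make 72 runs, plus the ubiquitin-only samples. Normalize to recovered bait, control the false discovery rate at 5%, and drop ubiquitin-only hits. Expect around a quarter of a typical list to recur all three times, and take those forward.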